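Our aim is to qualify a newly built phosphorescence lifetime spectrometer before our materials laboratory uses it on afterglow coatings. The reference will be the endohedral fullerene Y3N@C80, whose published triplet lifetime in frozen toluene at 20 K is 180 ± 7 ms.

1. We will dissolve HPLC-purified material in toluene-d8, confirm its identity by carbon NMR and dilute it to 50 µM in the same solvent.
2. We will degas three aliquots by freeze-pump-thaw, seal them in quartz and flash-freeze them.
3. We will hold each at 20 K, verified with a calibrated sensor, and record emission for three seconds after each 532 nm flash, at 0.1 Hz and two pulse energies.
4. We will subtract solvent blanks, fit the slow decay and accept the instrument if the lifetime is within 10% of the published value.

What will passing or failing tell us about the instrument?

A lifetime of 180 ms means a total decay rate of only about 5.6 per second, so removing a loss channel worth 0.5 per second would use up the whole tolerance. I therefore want the sample to match the published conditions closely.

Oxygen worries me little in degassed, sealed, frozen samples. The calibrated sensor addresses temperature, and the two pulse energies should expose laser heating or triplet annihilation. Ten seconds between flashes lets the triplets empty, three seconds captures the tail and baseline, and the blanks account for glow from the quartz or solvent.

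The mismatch I see is that the published value is for toluene, while the toluene-d8 used for NMR is carried into the optical sample. Once frozen, that solvent is the matrix touching every cage, and its vibrations can accept electronic energy. Bonds to deuterium vibrate at lower frequencies than bonds to hydrogen and generally take up that energy less readily. I might dismiss this for a molecule whose own hydrogens dominated its losses, but this fullerene has none. Nor can I assume that the cage shields the excitation, since the triplet involves the cage itself. Deuteration also changes the surrounding nuclear spins, which could affect exchange among triplet sublevels that decay at different rates.

I would expect any shift to be toward a longer lifetime. I am unsure whether it would exceed 10%, but the reference uncertainty is already about 4%, and all three aliquots would share the bias, so their agreement could not reveal it.

As written, then, a failure could come from a sound instrument correctly measuring a different lifetime. A pass would be encouraging, but could conceal an instrument that reads short.

I would keep toluene-d8 for the NMR check, prepare the optical samples from a separate portion of the purified solid in ordinary toluene, and run the rest unchanged. A pass would then support the instrument's accuracy for decays of a few tenths of a second, and a failure would give good reason to investigate it.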